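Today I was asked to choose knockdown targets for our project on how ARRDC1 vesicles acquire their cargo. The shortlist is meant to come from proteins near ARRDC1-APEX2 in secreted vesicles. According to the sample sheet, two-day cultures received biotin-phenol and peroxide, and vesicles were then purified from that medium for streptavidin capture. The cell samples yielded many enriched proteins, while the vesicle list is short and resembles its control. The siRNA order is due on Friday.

I cannot rank targets until I know those vesicles were biotinylated. They were dispersed in medium during the reaction, where labelling can be undetectable even with the fusion on board. Concentrating them later would not have helped, and the good cell data cannot vouch for them. I could be ordering siRNAs against bead background.

The order should wait while I repeat this with the vesicles pelleted first. I will harvest reagent-free conditioned medium, spin it at 300 × g for 10 minutes and 2,000 × g for 20, ultrafilter about tenfold and precipitate with polymer. Keeping the pellet intact, I will apply 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one. Gentle washes with 10 mM ascorbate, 5 mM Trolox and 10 mM azide come next, then RIPA containing those quenchers.

This fix has thin support across fusions, so a streptavidin blot against a no-peroxide pellet comes before more proteomics. Proteins enriched over that pellet's pulldown will form my shortlist, as co-packaging candidates whose role the knockdowns can test.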